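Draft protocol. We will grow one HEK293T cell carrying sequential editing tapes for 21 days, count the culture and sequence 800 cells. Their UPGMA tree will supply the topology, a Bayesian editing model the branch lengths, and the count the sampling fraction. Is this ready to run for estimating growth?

Comments. Two uncertain inputs are being treated as exact. A fit pushes errors in such inputs into whatever it can still adjust. Molecular energy models with wrongly fixed single-atom energies, for instance, can match test data yet predict unphysical energy drops.

Here the dates must accommodate any misplaced cells, probably by crowding divisions early. On limited evidence, re-dating a frozen UPGMA topology can more than double inferred growth, so an ordinary clone could seem exceptionally fast. Fixing the sampling fraction can also bias growth. Revise before running.

1. Infer topology and times jointly, with the origin at 21 days.
2. If that is unaffordable, just multiply every UPGMA branch by 21 divided by the root height.
3. Estimate the sampling fraction alongside net growth, r.
4. Compare exp(21r) with the final count.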